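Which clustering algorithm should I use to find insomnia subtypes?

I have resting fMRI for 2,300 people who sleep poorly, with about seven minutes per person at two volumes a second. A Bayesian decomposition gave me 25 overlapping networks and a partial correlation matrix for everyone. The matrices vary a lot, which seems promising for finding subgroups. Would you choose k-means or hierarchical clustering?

Best answer: Either could end up clustering spurious edges. Much of that variety probably arises because each broad network's distinct signals must share one time course. Try stochastic PROFUMO at 100–150 modes first. It supplements the broad networks with overlapping subcomponents, typically making matrices sparser and far more similar, even from short recordings. Check how many usable modes remain, because classic PROFUMO can prune down to about 40 and switching versions isn't always enough. Then cluster, and see whether your subtypes persist with time courses estimated without the group prior, which may itself increase similarity.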